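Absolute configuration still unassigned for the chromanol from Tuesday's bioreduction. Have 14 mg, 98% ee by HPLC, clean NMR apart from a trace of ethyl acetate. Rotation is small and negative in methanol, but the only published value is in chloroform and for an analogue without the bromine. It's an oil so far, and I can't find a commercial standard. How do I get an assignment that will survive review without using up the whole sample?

I'd use Mosher ester analysis, which is well accepted for secondary alcohols and should cost you only 2 to 4 mg.

1. Pump off the ethyl acetate and measure the rotation in chloroform, then recover the sample. Treat the analogue comparison as supporting evidence only, since bromine can change the sign.
2. Treat two 1 mg portions separately with (R)- and (S)-MTPA chloride, using about 3 equivalents with excess pyridine in dry dichloromethane. Remember that the (R)-chloride gives the (S)-ester.
3. Assign both proton spectra, using COSY or HSQC as needed, and subtract the (R)-ester shifts from the (S)-ester shifts. You want consistently opposite signs on the two sides of the carbinol carbon. Report all the differences.

If the pattern is ambiguous, debrominate 1 to 2 mg with hydrogen over palladium on carbon, adding triethylamine and stopping promptly to limit benzylic hydrogenolysis. Compare the product by chiral HPLC with the parent chromanol of known configuration, or with its racemate under published conditions that establish elution order.

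VCD with calculated spectra is another strong option. It needs roughly 5 to 10 mg, but you get it back. If a reviewer insists on crystallography, try the 4-nitrobenzoate, since your bromine already supplies the anomalous scattering.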